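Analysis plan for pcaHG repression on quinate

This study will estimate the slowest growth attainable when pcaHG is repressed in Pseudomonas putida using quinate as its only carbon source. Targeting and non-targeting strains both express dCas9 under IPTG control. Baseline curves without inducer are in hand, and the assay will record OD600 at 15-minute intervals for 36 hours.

The primary estimate will come from wells induced when ln(OD) first rises linearly, with over three doublings left before the plateau to dilute existing enzyme. Induction at inoculation can leave the minimum rate nearly twice as high, perhaps by favoring weakly repressed cells. Because evidence across targets is lacking, that schedule will be included as a comparator. For each well, we will take the lowest post-induction sliding-window slope of ln(blank-corrected OD) and compare it with induced non-targeting wells at similar density and, where available, its own pre-induction rate.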